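Real activity goes unrecorded when detection depends on a further, optional step.

The copper pump ATP7A shows up in stained fibroblasts mainly when it collects in the Golgi. A variant that stays dispersed appears to have been destroyed, although a Western blot finds a normal amount.

Likewise, colony counts reveal fungal mating only if fused cells go on to multiply. Where nuclei normally merge early, blocking the merger lowers counts, probably through arrest or death, while microscopy shows ordinary fusion. Each test asks for more than it claims to measure.

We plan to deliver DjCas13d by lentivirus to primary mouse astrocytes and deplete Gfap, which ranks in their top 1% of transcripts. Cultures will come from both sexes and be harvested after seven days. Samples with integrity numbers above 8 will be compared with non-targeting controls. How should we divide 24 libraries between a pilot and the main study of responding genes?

The admission rule rests on a secondary sign, so damage without that sign will pass. Bystander cleavage is the dispersed protein or fused cell, and rRNA fragmentation is the Golgi spot or colony. A larger study could simply assign false responses to Gfap with greater confidence.

In transfected cell lines, DjCas13d aimed at abundant transcripts can shift hundreds of genes with rRNA looking intact. At similar knockdown, hfCas13d usually shifts far fewer. Laboratories disagree, and for transduced astrocytes this is only a suspicion. Spend twelve libraries testing it, with both enzymes, targeting and non-targeting guides, and three cultures each. Use the same spacer, aim for similar depletion, and distrust changes unique to DjCas13d. Given Gfap's abundance, reserve the other twelve for hfCas13d unless the pilot contradicts that choice.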